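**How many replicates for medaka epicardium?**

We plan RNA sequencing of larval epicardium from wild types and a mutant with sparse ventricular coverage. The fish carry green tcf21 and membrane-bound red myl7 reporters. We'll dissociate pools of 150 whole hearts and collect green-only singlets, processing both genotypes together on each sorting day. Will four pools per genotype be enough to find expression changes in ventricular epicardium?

**Best answer**

Batch effects would be most people's concern, but running both genotypes each day keeps them from confounding your comparison.

Before counting pools, notice that "green-only" throws out a category that nobody will examine. When genuine members fail a cleanup rule for a shared reason, the remainder is skewed, and every replicate repeats the skew. Microbiologists sorting gut bacteria for binding to a protein can lose real binders this way, by deleting species too rare to be detected before the sort.

Your rejects may share a location. In zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX at 96 hours, part of the ventricular epicardium has an unexplained weak red signal. Excluding it depletes the ventricle's contribution and probably favors the outflow tract. For medaka this is only a suspicion, but if it holds, you could miss ventricular changes however many pools you sequence.

Settle that first. Examine individual confocal planes through intact hearts of both genotypes, with enough sensitivity for dim red, and record where the double-positive cells lie. If they are epicardial, include them in the sort. Record their fraction in every pool, because a regional shift can imitate differential expression. Match ventricular coverage where you can, confirming that the chosen mutants retain their phenotype. Then estimate your replicate number from pilot pools collected with the final gate.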